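Use a scrambled tail as the negative control for a tethered interface motif

When you block a protein interaction by fusing on a copy of the protein's own interface motif, the natural control is a tail carrying a mutation that destroys the native interface. That tail can still inhibit completely.

In caspase-9, F404D in the native dimerization motif disrupts self-association and abolishes activity. Yet a C-terminal copy of the motif carrying F404D shuts down full-length uncleavable caspase-9 (ProC9-TM) on Apaf-1 apoptosomes, just as the native tail does. This happens both with purified components in low salt and in activated lysates.

Make your control by scrambling the native motif, keeping its composition and linker. A flexible six-residue glycine-serine linker works for this five-residue motif. With 100 nM ProC9-TM on purified apoptosomes, a scrambled tail leaves procaspase-3 cleavage at the level of the unfused enzyme, whereas the point-mutant tail abolishes it. The inhibition therefore depends on the tail's sequence and is not a generic effect of fusion.

A likely but unproven explanation is that the mutant tail still binds the enzyme's intact motif in low salt, although its new aspartate could instead inhibit through a separate charge effect.

Don't assume that a more strongly self-associating form will outcompete the tail. ProC9-TM dimerizes in solution more readily than cleaved caspase-9, yet it is the form that the mutant tail inhibits. Whether stronger self-association also means a tighter grip on the tail isn't established.

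The point-mutant tail remains a valid control in other settings. It spares cleaved caspase-9 (C9-p35/p12) on purified apoptosomes and in lysates, even in low salt. It also spares both cleaved and uncleavable caspase-9 lacking the prodomain when they are activated by 1 M ammonium citrate. Neither low salt nor being uncleavable is therefore enough alone to make the control fail. How far the problem extends to other proteins, substitutions, linkers or living cells isn't established, so don't assume that a point mutant is safe there. Start with a scramble in similar systems.

Assay unfused, native-tail and control-tail proteins side by side at equal concentrations, using your exact protein form, activator and buffer, and repeat this whenever one of those changes. The native tail should inhibit, and the control should match the unfused protein.

Keep a point-mutant control that already passes this check. Otherwise use a scrambled tail, and don't dismiss the block as a fusion artifact just because the point mutant also inhibits.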